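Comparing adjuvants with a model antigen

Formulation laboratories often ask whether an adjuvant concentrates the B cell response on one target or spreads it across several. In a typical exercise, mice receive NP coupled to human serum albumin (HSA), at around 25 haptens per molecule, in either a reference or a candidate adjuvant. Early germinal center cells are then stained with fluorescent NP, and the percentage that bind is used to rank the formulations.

A change in focus is detectable only where rival populations coexist. A thickly coated carrier engages NP-specific receptors with such avidity that carrier-specific cells may scarcely appear. Formulations that differ in their tendency to focus the response can then score alike.

The essential preparation is therefore a titration of hapten density. Couple HSA at several lower loadings, immunize with each in the reference adjuvant, and measure both NP and HSA binders. Select two loadings that straddle the point where the lead changes hands, each retaining a minority well above background. On ovalbumin, about 3 and 9 haptens are useful starting values, but another carrier needs its own pilot, as does every batch.

Next, test both adjuvants with both conjugates. Calculate each animal's ratio of dominant to subdominant cells, assigning those roles from the reference group. Report the two frequencies, their sum and germinal center size alongside it. A focusing adjuvant should push the response toward HSA with the lighter conjugate and toward NP with the heavier one. This design has narrow support, from early genetic work, so check for that reversal before ranking formulations.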